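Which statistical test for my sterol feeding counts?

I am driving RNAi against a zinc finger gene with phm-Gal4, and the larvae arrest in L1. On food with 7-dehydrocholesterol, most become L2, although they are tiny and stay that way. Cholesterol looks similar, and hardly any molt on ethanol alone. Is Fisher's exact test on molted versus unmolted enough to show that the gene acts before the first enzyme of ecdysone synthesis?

Your L2 larvae are tiny and stalled, which signals partial compensation. Spare substrate can buy one molt in most larvae whose whole pathway is sluggish, so no p-value at L2 locates the defect.

Add ecdysone and, ideally, 5β-ketodiol and 5β-ketotriol groups. Record the furthest stage on day 5 at 25°C, then compute (precursor − vehicle)/(ecdysone − vehicle) using L3 fractions. Values near one mean full rescue. Normal development on cholesterol suggests faulty supply, a sudden jump between compounds brackets the last limiting step, and progressive improvement suggests pathway-wide weakness.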